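Someone studying ribosomes would naturally expect a heavier dose of a stalling drug to keep more partner proteins attached for detection. Instead, harsh treatment can lower the signal, probably by setting off a stress response that stops new rounds of translation.

Electrophysiologists pipette BeHAPe cells, an engineered human line, to separate them for recording. The shear raises membrane blisters that obstruct the electrode's seal, a fragility probably due to an unintended mutation. In each case, getting cells ready disturbs them.

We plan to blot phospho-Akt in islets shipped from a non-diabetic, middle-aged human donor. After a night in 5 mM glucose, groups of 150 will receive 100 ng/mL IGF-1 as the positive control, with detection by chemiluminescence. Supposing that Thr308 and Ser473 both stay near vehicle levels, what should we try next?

Look first at the sample's history, since cells can carry a reaction to processing into the assay.

| Case | Disturbance | What suffers |
|---|---|---|
| Ribosomes | Harsh drug | Association signal |
| BeHAPe | Shear | Sealing |
| Islets | Possibly isolation and shipping | Akt activation |

Flat bands could therefore be misread as a donor defect. Human islets can become resistant to insulin and IGF-1, partly because chronic mTOR/S6K1 signalling inhibits IRS proteins. That block sits below the receptor, so extra ligand may not help. The other cases allow gentler preparation, but these islets arrive already handled.

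Keep the IGF-1 and add MSDC-0160 at 10, 20 or 50 µM to reduce mTOR activity, incubating for 90 minutes. Experience differs among laboratories, so verify the rescue against vehicle and each agent alone. Both Akt sites should rise. If phospho-S6 fails to fall, revisit the sensitizer dose.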